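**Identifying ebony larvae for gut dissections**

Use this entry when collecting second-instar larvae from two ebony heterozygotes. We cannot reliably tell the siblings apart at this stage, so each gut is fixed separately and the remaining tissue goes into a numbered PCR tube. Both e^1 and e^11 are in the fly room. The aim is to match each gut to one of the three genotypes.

Most people would first flank the exon 2 transposon annotated for e^1. That site can amplify at wild-type size even in mutants, hiding them.

1. Test dark homozygotes before relying on e^1, because results vary between labs. A wild-type-sized band rules out the assay.
2. Prefer e^11, because its roughly 500 bp deletion shows by ordinary PCR.
3. Locate and flank the deletion, so an 850 bp product shrinks to about 350 bp.
4. Require both bands from known heterozygotes, because short products can dominate.
5. Verify loss by western blot if needed, because e^11 lacks detectable protein despite elevated mRNA.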